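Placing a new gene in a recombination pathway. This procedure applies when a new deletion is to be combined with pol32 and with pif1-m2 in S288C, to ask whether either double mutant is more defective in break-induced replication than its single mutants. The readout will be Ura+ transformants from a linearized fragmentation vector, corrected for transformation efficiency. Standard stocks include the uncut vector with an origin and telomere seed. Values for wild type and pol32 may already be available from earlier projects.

The pif1-m2 strains in this panel determine the control for all the others. In that mutant, the origin-bearing circle with a telomere seed can fail to give any transformants, despite requiring no repair.

1. Assign pRS416 to wild type, every single mutant and every double. This seed-free centromeric URA3 plasmid transforms pif1-m2. A failed control gives no efficiency, while a weakened one raises the apparent efficiency and could mask a genetic interaction.
2. Give parallel aliquots of each strain 100 ng of pRS416 or 100 ng of linearized vector. Using the same competent cells lets the control account for differences in uptake.
3. Calculate efficiency as vector colonies divided by pRS416 colonies.
4. Repeat wild type and pol32 even if earlier values exist. The usual circle works in both, but efficiencies depend on which control is used. A better-transforming control lowers every ratio, so a double on pRS416 could look worse than a single on the old circle without any real difference in repair.
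5. Assign the gene's pathway by comparing doubles with singles within this one pRS416-normalized dataset.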